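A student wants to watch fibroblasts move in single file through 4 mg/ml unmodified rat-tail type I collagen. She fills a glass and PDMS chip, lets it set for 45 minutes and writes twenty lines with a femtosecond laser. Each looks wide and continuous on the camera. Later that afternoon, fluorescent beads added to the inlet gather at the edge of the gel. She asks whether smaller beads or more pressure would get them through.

**1. What should she check before changing the beads or pressure?**

She should check the age of the gel at writing. The laser makes a lumen by cavitation, in which an expanding bubble forces collagen aside. A gel only 45 minutes old has set, but its channels close as the bubbles collapse, probably because the network is still weak. Gas can remain for up to two hours, which explains the convincing camera view. Her beads most likely have no lumen to enter.

**2. How should she make the next chip?**

She should treat the glass and PDMS with aminosilane followed by glutaraldehyde to prevent detachment, then cast and thermally set the collagen. The essential change is to keep it hydrated for about 24 hours before writing.

In equally aged gel, she should find the cavitation threshold, starting with 800 nm light at 1.2–1.4 W and a 40×, 0.8 NA water objective. Dose scales as power divided by scan speed, and about 2 × 10⁵ J/cm² is a rough landmark. Each working depth needs its own calibration because deeper channels come out narrower.

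She should aim near 8 µm and tune for her fibroblasts, since tighter channels hinder entry and 12 µm ones let several cells in together. After writing and letting all bubbles clear, she should measure cross-sections by confocal reflectance and perfuse roughly 0.5 µm fluorescent beads. Seeding comes last because cells obstruct the beads.

**3. Must she always wait a full day?**

A shorter wait might work, but the evidence is qualitative, and neither the minimum nor the mechanism is settled. She can write identical channels in gels of several ages and adopt the earliest at which they reliably remain open and carry beads once the gas is gone. She should repeat that check for other collagen preparations, photocrosslinked gels or much wider channels.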